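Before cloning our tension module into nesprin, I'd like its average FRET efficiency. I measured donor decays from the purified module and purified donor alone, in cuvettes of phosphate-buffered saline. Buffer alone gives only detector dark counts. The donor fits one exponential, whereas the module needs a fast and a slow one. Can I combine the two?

Yes, use the ordinary amplitude-weighted mean. In tissue, a fast component is probably autofluorescence, which you would estimate from the whole field and leave out. You have purified protein and a dark blank, so that source is absent. Your fast component most plausibly comes from molecules with high FRET, and dropping it would underestimate efficiency.

Fit with the instrument response included, calculate τ = (A₁τ₁ + A₂τ₂)/(A₁ + A₂) from the amplitudes and lifetimes, and report E = 1 − τ/τ(donor-only) for the module in solution.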